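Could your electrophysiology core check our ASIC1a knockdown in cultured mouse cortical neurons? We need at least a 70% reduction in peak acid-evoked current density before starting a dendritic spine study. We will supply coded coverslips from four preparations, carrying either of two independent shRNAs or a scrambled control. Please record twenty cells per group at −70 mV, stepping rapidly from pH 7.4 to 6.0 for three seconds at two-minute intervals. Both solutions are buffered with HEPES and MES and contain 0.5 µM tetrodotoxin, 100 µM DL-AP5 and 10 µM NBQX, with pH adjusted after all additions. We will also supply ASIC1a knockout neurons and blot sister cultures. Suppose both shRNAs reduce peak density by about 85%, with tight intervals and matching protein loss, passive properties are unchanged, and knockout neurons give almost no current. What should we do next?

An 85% loss of acid-evoked current means knockdown only if the current belongs to ASIC1a. Acid affects many channels, but the blockers remove action potentials and fast glutamatergic transmission, and the near absence of current in knockout neurons leaves little room for another conductance or a solution-switching artefact. Some of the response may pass through heteromers containing ASIC2, whose properties could shift as ASIC1a becomes scarce. Current alone might therefore misstate the loss of protein, but here the blots agree with it.

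Could the recordings make the shRNA cells look less responsive than they are? ASIC1a desensitises quickly and runs down with repeated challenges, so slow exchange or incomplete recovery would shrink the peak. However, the steps are rapid, two minutes is ample for recovery from ordinary desensitisation, and any rundown also affects scrambled cells on the same schedule. The buffers cover both pH values, and adjusting pH last removes any shift caused by the drugs. Coding prevents anyone from favouring a group when choosing cells.

Sick or differently sized neurons could also distort current density. Unchanged passive properties argue against both a leaky membrane and a change in the capacitance used as the denominator. An off-target effect is unlikely to produce the same loss of current and protein with two independent sequences. Cells from one preparation are not fully independent, so the intervals could be somewhat optimistic, but the margin is generous. The remaining current would have to double, from 15% to 30% of control, to put the criterion in doubt.

These results would establish the required knockdown with high confidence, and further validation would consume cultures with little prospect of changing the decision. The recordings should go ahead as designed and, given this outcome, the spine study should follow. It should retain both shRNAs and the scrambled control, under the culture conditions tested here, so that any change in spines can also be judged by whether the two sequences agree.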